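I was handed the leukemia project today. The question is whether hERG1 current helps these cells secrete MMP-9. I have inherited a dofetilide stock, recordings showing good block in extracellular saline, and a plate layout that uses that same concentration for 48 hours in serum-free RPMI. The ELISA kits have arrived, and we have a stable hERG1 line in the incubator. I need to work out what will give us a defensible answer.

If I ran this layout and saw nothing, I could not tell an irrelevant current from an unblocked one. The recordings tell me about saline. Medium can strip away much of a blocker's effect in minutes, even with no serum present. The evidence for that is slim and the cause unsettled, so I cannot assume dofetilide suffers, or borrow a correction factor. I need to put our own incubated medium on the rig.

First, I will make a series at 1, 3, 10, 30 and 50 times the saline dose. Each concentration needs three versions: fresh in saline, warmed in RPMI at 37°C for 15 minutes, and kept in RPMI with the leukemia cells for all 48 hours. Drug-free controls will get the same solvent and handling.

Next, I will clamp the stable line at 0 mV for 10 seconds and measure the tail at −120 mV. Conditioning at −70 mV should remove most of that tail. For every solution, I will calculate percentage block as 100 × (1 − tail with drug / tail without drug). A drop by 15 minutes would point to the medium itself, and a further drop would suggest breakdown or depletion.

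Those measurements will set my plate layout. The series must reach a dose that still blocks strongly at 48 hours, and any fall in MMP-9 should follow block in medium. If the inherited dose holds up, I need not go higher.

Higher doses could hit EAG channels, so I will treat a line that has those but lacks hERG1, including at my top dose. Its secretion should stay level. I will also normalize to cell counts, try a second blocker, and assay another secreted protein for general suppression.

Unchanged MMP-9 will count against a role for the current only with strong block verified. Without that, I will record it as inconclusive.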